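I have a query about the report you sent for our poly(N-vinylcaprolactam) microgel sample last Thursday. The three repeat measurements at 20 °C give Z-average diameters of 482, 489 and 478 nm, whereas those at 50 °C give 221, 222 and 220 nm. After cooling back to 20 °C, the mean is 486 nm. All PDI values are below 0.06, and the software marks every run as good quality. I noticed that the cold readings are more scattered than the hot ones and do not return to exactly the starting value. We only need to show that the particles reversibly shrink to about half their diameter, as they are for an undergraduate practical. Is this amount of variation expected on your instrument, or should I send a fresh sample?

Yes, that variation is normal, and there is no need to send a fresh sample. Your cold readings lie within about 1% of their 483 nm mean, and repeatability within about 2% is good for DLS. The 3 nm difference after cooling is smaller than the scatter between repeats, so the particles have recovered fully within the precision of the measurement.

Cold readings usually scatter more because swollen microgels scatter light less strongly and diffuse more slowly, giving less averaging in a run of the same length. At 221 nm, the warm particles are 46% of their starting diameter, which is just what you want to show.

For the practical, I would suggest the following:

1. Keep the same concentration and water quality, since added salt can make the collapsed particles aggregate.
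2. Allow about ten minutes at each temperature with the cuvette capped, and check that the software adjusts the water viscosity.
3. Have students take three readings at each stage and count a return to within about 3% as reversible.

In the handout, you can quote 483 ± 6 nm at 20 °C and 221 ± 1 nm at 50 °C (mean and standard deviation), returning to 486 nm. That is roughly a tenfold change in volume, which makes a nice calculation for the students.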